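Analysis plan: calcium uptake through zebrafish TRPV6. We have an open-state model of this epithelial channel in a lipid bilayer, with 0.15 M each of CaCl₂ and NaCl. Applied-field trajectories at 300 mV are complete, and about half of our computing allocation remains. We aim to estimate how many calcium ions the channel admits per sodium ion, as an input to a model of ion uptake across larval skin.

Crossing counts arise when an imposed field pushes ions over barriers in the filter. Bound Ca²⁺ obstructs Na⁺, but every additional 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to undermine that obstruction. Our existing trajectories could therefore understate selectivity more than tenfold and will not feed the uptake model.

The remaining allocation will go to replicated mixtures at no more than about 100 mV. We will set this using V = fELz, the product of the charge-scaling factor, input field and box height. The primary outcome will be Ca²⁺ crossings divided by Na⁺ crossings in these runs alone, with an exact 95% interval. If no Na⁺ crosses, we will give a lower bound.

The 300 mV ratio will appear separately, labeled with its effective voltage. At both voltages, short calcium-free controls will show how strongly Ca²⁺ reduces Na⁺ conductance and changes filter occupancy.

The voltage at which selectivity fades is not established for this protein. Our two series will test for a decline, without implying that one occurs in living fish.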